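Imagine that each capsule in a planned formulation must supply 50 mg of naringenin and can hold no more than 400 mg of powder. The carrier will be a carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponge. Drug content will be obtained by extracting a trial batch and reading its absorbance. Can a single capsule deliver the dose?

A loading value arises from the drug and carrier that a preparation leaves in the collected powder, so it depends on the procedure. If L is drug mass divided by carrier mass, dose D requires D/L of carrier, making D(1 + 1/L) of powder. Soaking in ethanolic naringenin and filtering gives L near 0.2, hence about 300 mg. Freeze-drying an aqueous supernatant gives a tenth of that loading, hence about 2.5 g. Only the first fits. Load from ethanol, keep the filtered solid, and set the single-capsule fill from its assay.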